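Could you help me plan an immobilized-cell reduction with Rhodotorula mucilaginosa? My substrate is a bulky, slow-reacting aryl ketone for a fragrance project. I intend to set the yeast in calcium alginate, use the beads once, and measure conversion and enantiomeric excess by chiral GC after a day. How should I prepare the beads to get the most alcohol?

Conversion can depend on which metal gels the alginate. With Candida parapsilosis WY12 and certain slow piperazine ketones, fresh zinc beads finish a day about 10–30 percentage points above calcium beads. Your yeast and substrate lie outside that evidence, so compare directly.

Gel half of one slurry in calcium chloride and half in chilled 2% zinc chloride, cure for 12 hours, and wash. Run your aryl ketone in triplicate, matching pH and cell mass and sampling at 2, 4, 8 and 24 hours. Adopt zinc if its lead exceeds replicate variation with equal final enantiomeric excess. Otherwise, stay with calcium.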